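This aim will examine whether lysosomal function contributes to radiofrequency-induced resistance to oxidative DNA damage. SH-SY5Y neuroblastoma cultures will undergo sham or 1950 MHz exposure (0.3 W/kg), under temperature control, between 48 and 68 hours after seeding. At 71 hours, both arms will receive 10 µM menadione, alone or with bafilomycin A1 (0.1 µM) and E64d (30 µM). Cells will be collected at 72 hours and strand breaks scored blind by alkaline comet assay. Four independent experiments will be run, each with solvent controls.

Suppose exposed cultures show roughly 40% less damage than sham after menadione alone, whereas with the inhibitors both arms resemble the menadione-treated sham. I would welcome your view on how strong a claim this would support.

Let's start with what the comet sees, which is strand breaks and alkali-labile sites from any source. Could the inhibitors add their own breaks and merely appear to cancel protection? They would need to add about 40% of the sham signal in one hour. We would then expect the inhibitor-treated sham to rise too, and it doesn't. Provided the comets are below saturation, additive toxicity is a poor explanation, and inhibitor-only cultures would confirm that.

If lysosomes were irrelevant, we would expect the exposed cultures to keep their advantage. Instead it disappears while the sham stays put, which is the informative pattern.

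Next we consider timing and specificity. Bafilomycin acts quickly enough for a one-hour treatment, but it arrives three hours after exposure ends and also disrupts endosomal acidification. We are therefore testing what protection needs during the challenge, without isolating autophagy.

Assuming the exposure-by-inhibitor interaction holds across the four experiments, we can reasonably say that the protection is abolished by lysosomal inhibitors, supporting a contribution from lysosomal function during menadione treatment. Claiming that radiofrequency induces autophagy, or that autophagy itself is required, would need flux measurements and a genetic test such as ATG5 loss.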